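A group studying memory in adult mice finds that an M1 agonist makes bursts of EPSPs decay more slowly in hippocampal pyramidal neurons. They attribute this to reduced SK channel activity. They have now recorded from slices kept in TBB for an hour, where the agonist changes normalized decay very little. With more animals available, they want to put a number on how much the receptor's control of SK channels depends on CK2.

Start with what sets EPSP decay. It reflects SK current, NMDA receptor current and passive membrane properties together. TBB alone can lengthen it by a third or more, and slows it even when SK is blocked. An EPSP that is already prolonged may have little room to lengthen, so τ_agonist/τ_baseline can approach 1 while the agonist still removes about half the SK current. The ratio conceals the shifted baseline, and input resistance may give no warning.

We therefore need a quantity that isolates SK. Write a voltage-clamped tail current as I_baseline = S + R, where S is SK current and R is everything else. If the agonist leaves a fraction F of S and does not alter R, then I_agonist = FS + R. Apamin removes S, giving I_apamin = R. Subtracting and dividing yields:

F = (I_agonist − I_apamin)/(I_baseline − I_apamin).

Obtain the terms as follows.

1. Incubate separate slices for at least an hour in vehicle, 10 μM TBB or 10 μM TMCB, a second CK2 inhibitor. Include a 100–200 nM Go6976 group to test PKC.
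2. Establish perforated patches with 80 μg/ml gramicidin in a potassium-based internal solution.
3. Block sodium and KCNQ currents with 1 μM TTX and 10 μM XE-991.
4. Step from −50 to +10 mV for 100 ms, and measure the outward tail back at −50 mV.
5. Record at baseline, in agonist and in 100 nM apamin.
6. Calculate F per cell and compare each inhibitor with vehicle, using confidence intervals. Inhibiting a necessary kinase should bring F toward 1.

Somatic tails may miss regulation in spines, and small groups cannot exclude a partial CK2 role. The evidence comes from young rats and is mixed across labs, so check it in these mice. Compare raw baseline decay, wash TBB onto untreated cells for 20–30 minutes, and repeat after apamin. Further slowing in apamin makes the apparent block inconclusive.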